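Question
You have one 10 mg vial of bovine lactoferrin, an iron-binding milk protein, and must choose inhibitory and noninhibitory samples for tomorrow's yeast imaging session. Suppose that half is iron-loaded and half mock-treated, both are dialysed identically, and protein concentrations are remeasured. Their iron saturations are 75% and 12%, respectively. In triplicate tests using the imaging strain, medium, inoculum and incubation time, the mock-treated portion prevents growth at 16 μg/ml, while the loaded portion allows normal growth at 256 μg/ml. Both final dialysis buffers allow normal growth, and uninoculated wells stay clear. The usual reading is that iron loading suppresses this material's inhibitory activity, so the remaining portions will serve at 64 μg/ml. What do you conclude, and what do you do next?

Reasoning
Let's see whether the iron arithmetic holds together. Lactoferrin is about 80 kDa with two binding sites, so 16 μg/ml supplies 0.4 μM sites, of which about 0.35 μM are empty in the mock portion. The loaded portion at 256 μg/ml supplies 6.4 μM sites, with 1.6 μM empty. That looks odd at first, because the sample that permits growth has over four times as much spare capacity as the one that prevents it.

But empty sites alone don't determine what the yeast can get. The loaded protein also brings 4.8 μM iron, and when a binder buffers a metal, the free concentration follows the ratio of filled to empty sites. That ratio rises from about 0.14 to 3, or roughly twentyfold. So the result is compatible with iron withholding. Loading could instead suppress a direct action on the cells, or even neutralize a minor component of the preparation. We can't tell those apart, but your claim concerns this material's activity, and each would give the same choice of samples.

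Could handling explain the difference? Both portions were dialysed identically and remeasured, so simple protein loss won't do it. A toxic buffer is excluded because both final buffers allow growth. Precipitate or contamination masquerading as growth should have clouded the uninoculated wells. Some loosely bound iron might contribute to the rescue, but that would still be an effect of loading, and it would be there tomorrow too.

Then could inhibition run out during the session? A larger inoculum, richer medium or longer incubation might overcome it, but you tested the actual imaging conditions in triplicate. At 64 μg/ml, you're fourfold above a concentration where the mock portion inhibits and fourfold below one where the loaded portion is harmless. Supply is comfortable as well, since even 2 mg left of each makes about 30 ml.

I'm confident that iron loading suppresses this material's inhibitory activity under your conditions. Use the remaining portions at 64 μg/ml tomorrow, with the mock-treated one as inhibitory and the loaded one as noninhibitory.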